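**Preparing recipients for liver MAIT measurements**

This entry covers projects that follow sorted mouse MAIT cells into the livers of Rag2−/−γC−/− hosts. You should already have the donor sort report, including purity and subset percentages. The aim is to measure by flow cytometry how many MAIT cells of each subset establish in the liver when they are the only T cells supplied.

1. Inject 10^5 sorted cells intravenously, keeping the input profile as a reference for later changes.
2. Deliver anti-CD4 and anti-CD8 intraperitoneally at 0.1 mg apiece on day 2 and once more on day 5 or 6. Sorting leaves a few conventional T cells that otherwise multiply disproportionately.
3. Do not omit either antibody to protect MAIT cells bearing its target. In lung, this short course clears conventional cells, yet the graft expands to a similar MAIT frequency with its CD4+, CD8+ and double-negative balance largely intact.
4. Stop dosing and wait until at least two weeks after transfer. Earlier samples or extra doses might show losses.
5. Pilot the liver readout with untreated recipients and antibody-only hosts alongside. The sparse evidence concerns lung, so confirm both clearance and subset preservation here.
6. Count all three subsets in absolute terms, because removing contaminants raises the MAIT percentage without adding any cells.
7. Rule out masking if CD4 or CD8 staining disappears, since residual antibody can make positive cells look double-negative.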